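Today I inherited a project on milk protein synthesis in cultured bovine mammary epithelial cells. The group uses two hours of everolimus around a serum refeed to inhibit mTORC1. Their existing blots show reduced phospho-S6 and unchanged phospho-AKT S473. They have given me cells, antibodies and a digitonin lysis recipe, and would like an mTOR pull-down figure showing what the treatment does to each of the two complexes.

My first impulse is to sketch a faint Raptor band beside an unchanged Rictor band. But that borrows a rule from signaling, and I will be measuring what stays attached through lysis. In mouse fibroblasts, this short an everolimus exposure can lower both partners while phospho-AKT holds. I should warn the group that Rictor may well fall. The evidence is narrow, so I need to find out whether bovine cells behave similarly.

First, I will check that the antibodies recognize the bovine proteins. Then I will set up starved, refed vehicle and refed drug dishes. Refeeding can itself increase Rictor recovery, and the starved dishes will help me tell a prevented increase from a loss of existing complexes.

I will start with twelve hours of starvation, adding 40 nM everolimus for the last hour and keeping it through an hour of refeeding. Harvesting at the early AKT peak could miss slower changes in association.

Each 1% digitonin lysate will supply both the phosphorylation blots and the pull-down. The crucial choice is the denominator. I will divide Raptor and Rictor separately by precipitated mTOR, then divide each drug value by its matched vehicle value. Normalizing to Rictor could cancel two real losses. I want at least four independent cultures, since one Western could easily miss a drop of a quarter.

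For confirmation, I will pull down Rictor and look for mTOR on a denaturing blot. I will also titrate sapanisertib to the lowest dose that suppresses substrate phosphorylation. It can give the opposite pattern, with phospho-AKT down and partners retained. If it does, kinase inhibition alone would not explain an everolimus effect.

Should Rictor fall with mTOR capture and phospho-AKT intact, my legend will say that recoverable association was reduced. That alone would not show a failed pull-down, lost mTORC2 signaling or complexes coming apart before lysis.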